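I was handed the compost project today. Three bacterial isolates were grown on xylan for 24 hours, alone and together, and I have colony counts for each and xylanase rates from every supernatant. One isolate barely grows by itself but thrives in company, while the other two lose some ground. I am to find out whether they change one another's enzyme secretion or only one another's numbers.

Accumulated enzyme can level off as a population grows, so activity per cell need not carry over between cultures. Scaling by counts could overcredit my thriving isolate and shortchange the other two, inventing interactions.

I therefore need all three grown alone to densities spanning their solo and mixed counts, with the same starting xylan and harvest time. I can boost the weak one with partners' spent medium, starting around 1:40 to 1:10, ultrafiltered and confirmed inactive. Both donors must give one curve, or density alone does not determine output.

For each isolate I will fit V(n) = un/(K + n), with density n, plateau u and half-saturation density K, and compare a proportional fit. After checking that supernatant rates add, I will sum the curves at mixed counts for P and at solo counts for S. The measured monoculture sum checks S and may predict just as well as P.

Given observed activity O, I will report P − S as the population effect and O − P as apparent secretion change, with fitting and counting errors.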